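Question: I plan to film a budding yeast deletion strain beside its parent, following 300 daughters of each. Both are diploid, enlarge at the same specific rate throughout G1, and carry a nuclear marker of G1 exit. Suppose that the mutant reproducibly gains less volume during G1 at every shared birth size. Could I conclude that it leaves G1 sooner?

Best answer: You are inferring timing from a number that also responds to speed, which can create a difference where none exists. In button-pressing games meant to test coordination, partners who just hurry collect wins because fast reactions are naturally alike. The yeast version is that a slowly growing daughter spends about the normal time in G1 for her birth size, adds less volume, and seems to have lost an inhibitor.

That error requires unequal growth rates, and yours are equal during the very phase you are measuring. Log volume gain is specific growth rate times duration, so with the rate and birth size matched, a smaller gain means a shorter G1.

So yes, compare the gains as planned. That result would show earlier exit, and would suggest that the deleted gene normally restrains G1/S.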